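Calorimetry estimates how crystalline a plastic is by dividing its melting heat by a reference value. For poly(lactic acid), that value depends on crystal form, often inferred from growth temperature. Adding polyethylene glycol lets the ordered form grow unusually cold, so the pure polymer's rule selects too small a divisor and inflates crystallinity.

Warming chambers hold mice at fever temperature. A setting that suits C57BL/6J mice overheats the C58/J strain, although these animals are cooler at rest. Hyperactivity possibly contributes, but that is untested. Each strain needs its own calibration.

In both cases, a rule preserves the habits of the subjects used to establish it.

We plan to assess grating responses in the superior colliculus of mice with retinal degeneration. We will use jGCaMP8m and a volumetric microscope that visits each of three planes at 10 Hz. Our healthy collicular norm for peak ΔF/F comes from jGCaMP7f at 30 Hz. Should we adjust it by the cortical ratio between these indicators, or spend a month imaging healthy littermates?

The norm and its conversion factor both come from other conditions, as the crystal rule and chamber setting did. Single-spike sensitivity is no safer a guide than resting temperature: jGCaMP8f, 8m and 8s all beat jGCaMP7f on single spikes, yet their cortical grating peaks at 30 Hz are about 0.4, 0.85 and 1.9 times its own.

Even 30 Hz misses brief peaks, and 10 Hz should miss more. We therefore suspect that a norm scaled by 0.85 would be too high and exaggerate the disease, although collicular firing could also shift the ratio. Choose the littermates.

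1. Image healthy jGCaMP8m animals at 10 Hz with the intended gratings.
2. Keep cell inclusion, trial count and analysis identical across groups.
3. Derive limits from per-animal scores, and label them with indicator, stimulus and frame rate.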